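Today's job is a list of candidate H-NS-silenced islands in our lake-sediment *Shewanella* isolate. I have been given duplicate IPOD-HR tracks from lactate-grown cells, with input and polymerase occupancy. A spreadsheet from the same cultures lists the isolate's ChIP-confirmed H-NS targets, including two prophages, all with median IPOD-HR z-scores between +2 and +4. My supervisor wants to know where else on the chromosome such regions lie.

Would an enrichment caller miss this silencer? It would if the bound DNA were depleted from the interphase, as Rok domains are in *Bacillus subtilis*. But our confirmed targets all score positive in this organism and protocol, so I'll call domains as usual.

After smoothing at 256 and 512 bp, I'll seed where the coarser track's median over at least 1,024 bp exceeds the finer track's 90th percentile, then extend while that holds, stopping at zero crossings. Reproducible, well-mapped domains with little polymerase will make my candidate list.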